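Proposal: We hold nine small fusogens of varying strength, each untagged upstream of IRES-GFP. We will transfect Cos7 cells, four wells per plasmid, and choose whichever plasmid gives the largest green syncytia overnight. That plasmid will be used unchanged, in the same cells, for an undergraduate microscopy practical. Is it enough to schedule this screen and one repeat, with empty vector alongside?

Review: Proteins of unequal strength are being compared in constructs that also carry a marker, and such extras can obscure a modest activity. With fusogens, a downstream IRES-GFP cassette can make a weak one appear inactive despite green cells, for unknown reasons. Claims about the proteins therefore need untagged versions expressed alone.

For that to mislead, however, someone must take the plasmid's performance as a statement about the protein. Here the plasmid itself is what the students will receive. The cassette may well hide some of the nine, but it would hide them in the classroom too, so passing over them is correct.

The schedule is sufficient. Screen the existing plasmids at the interval the class will use, repeat on another day, and take the best consistent performer. No recloning is needed.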